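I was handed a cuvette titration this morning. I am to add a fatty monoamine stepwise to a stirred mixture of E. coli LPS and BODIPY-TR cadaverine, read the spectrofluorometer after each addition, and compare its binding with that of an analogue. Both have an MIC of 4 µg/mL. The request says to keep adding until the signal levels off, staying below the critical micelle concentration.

I need to settle the stopping point first. A levelling signal could be the top of a hump, since these amphiphiles can lose fluorescence from about twice their MIC. The likely explanation, though unproven, is that displaced probe crowds into micelles made of both amine and LPS. The pure compound's critical micelle concentration is therefore no safe ceiling, and the fall can start at about half of it. A blank without LPS could miss the problem too.

I also need small first additions, because much of the probe may be free by 1 µg/mL. I will use cumulative concentrations of 0.5, 1, 2 and 4 µg/mL. The MIC is only a rough guide, so a pilot cuvette will continue to 16 µg/mL with the same LPS, probe, buffer and timing.

After correcting for dilution, I will express each rise above LPS plus probe as a percentage of the rise with excess colistin. Any fall beyond replicate error gets reported but not fitted. I will compare the ascending sections at equal molarity, without calling either peak saturation.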